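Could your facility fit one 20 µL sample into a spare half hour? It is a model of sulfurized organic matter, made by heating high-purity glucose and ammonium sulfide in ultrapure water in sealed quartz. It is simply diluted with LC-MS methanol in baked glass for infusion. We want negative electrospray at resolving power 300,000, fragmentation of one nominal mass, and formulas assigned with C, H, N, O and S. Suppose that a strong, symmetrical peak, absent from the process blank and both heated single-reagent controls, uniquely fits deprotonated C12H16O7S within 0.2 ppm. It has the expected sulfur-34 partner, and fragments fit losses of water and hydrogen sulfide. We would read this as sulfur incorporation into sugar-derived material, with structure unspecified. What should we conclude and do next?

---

Your sample should fit the slot. Even a tenfold dilution gives 200 µL, or forty minutes at 5 µL per minute, and a strong peak needs only a few minutes for its spectrum and fragments.

The first question is whether the formula could be wrong. The ion lies near m/z 303.054, where your resolving power gives a width of about 1 mDa. The familiar near-coincidence between C3 and SH4 is 3.4 mDa apart, so it would be resolved, and your error is only 0.06 mDa. An element outside your search could undermine a unique fit, but these clean reagents offer little source for one, and the sulfur-34 partner independently supports sulfur.

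Could it be contamination? Sulfonate surfactants are notorious in negative electrospray, but they should appear in the blank or controls, and they typically give sulfur oxide fragments. Your formula also makes chemical sense, since two glucoses plus one hydrogen sulfide, minus five waters, gives exactly C12H16O7S.

A more serious alternative is leftover hydrosulfide clinging to a sulfur-free sugar product in the spray. That cluster would need both reagents and could lose hydrogen sulfide. However, ammonium sulfide largely escapes as volatile ammonia and hydrogen sulfide as droplets dry, and a loose cluster should fall apart much faster than it breaks covalent bonds. Your water-loss fragment retains sulfur, which argues against it. Neighbouring ions isolated at the same nominal mass could contribute fragments, but their water losses would have different exact masses, so they do not readily explain this one.

Finally, electrospray response can vary by orders of magnitude, and one formula can hide many isomers. Those facts would undermine a claim about yield or a particular functional group, but you are making neither.

I would conclude with good confidence that sulfur was incorporated into glucose-derived material under your conditions, giving a product of formula C12H16O7S and unspecified structure. Send the sample for the run as described and, given those results, report it that way without further experiments.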